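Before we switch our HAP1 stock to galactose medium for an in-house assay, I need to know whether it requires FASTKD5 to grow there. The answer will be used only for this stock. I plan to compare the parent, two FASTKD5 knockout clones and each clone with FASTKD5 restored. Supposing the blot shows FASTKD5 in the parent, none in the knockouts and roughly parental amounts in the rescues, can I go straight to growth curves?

You can. Knockouts get misread when the target was never expressed, or when a broad claim about a family overlooks a missing relative. FASTKD2 is the example in HAP1, where it is detected in some laboratories and absent in others, so you would check your own cells before claiming anything about compensation.

Your question concerns only this stock, and your blot shows that the edit removes a protein that was there. Parent, knockout and rescue share a background, so their comparison answers that question even if a paralog is silent.

Seed all five lines at equal density in galactose medium, with matching glucose cultures. Count viable cells over several days, keep the cultures below confluence, and repeat with independent platings. Compare growth rates within each medium.

If both knockouts grow as well as the parent in galactose, conclude that FASTKD5 is dispensable under those conditions. If both fail to grow and the rescues recover, conclude that your stock needs FASTKD5 for growth in galactose.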